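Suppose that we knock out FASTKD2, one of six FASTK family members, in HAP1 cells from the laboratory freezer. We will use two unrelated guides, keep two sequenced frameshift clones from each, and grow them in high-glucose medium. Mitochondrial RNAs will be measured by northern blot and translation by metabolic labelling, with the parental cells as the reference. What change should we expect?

Off-target cutting is the usual concern, but two unrelated guides are unlikely to damage the same unintended gene.

The weaker point is that the design removes something whose presence has only been assumed. A removal experiment measures the difference between having a component and lacking it. If the starting material already lacks it, both groups are in the same state, and they will agree however important the component is elsewhere. Replicates drawn from that material simply repeat the agreement.

Here, sequencing proves that the gene is broken, but says nothing about whether it was active. A wild-type HAP1 stock can have no detectable FASTKD2 mRNA or protein while expressing the other five members. In such a stock we should expect no change in any clone, and might wrongly call FASTKD2 dispensable. The absence is unexplained, and some laboratories' HAP1 cells appear to express the gene, so no prediction is safe until we test our own.

Before ordering guides, measure all six members in the parental stock by RT-PCR and immunoblot. Run 143B cells alongside as a FASTKD2-positive control, so that an empty lane can be distinguished from a failed assay. Blot enriched mitochondria as well as whole-cell lysate, with a mitochondrial loading control. If FASTKD2 is absent, move to an expressing line, or introduce the gene and compare with empty vector. If it is present, make the knockout and blot the family again in the clones, because losing one member can lower or raise another.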